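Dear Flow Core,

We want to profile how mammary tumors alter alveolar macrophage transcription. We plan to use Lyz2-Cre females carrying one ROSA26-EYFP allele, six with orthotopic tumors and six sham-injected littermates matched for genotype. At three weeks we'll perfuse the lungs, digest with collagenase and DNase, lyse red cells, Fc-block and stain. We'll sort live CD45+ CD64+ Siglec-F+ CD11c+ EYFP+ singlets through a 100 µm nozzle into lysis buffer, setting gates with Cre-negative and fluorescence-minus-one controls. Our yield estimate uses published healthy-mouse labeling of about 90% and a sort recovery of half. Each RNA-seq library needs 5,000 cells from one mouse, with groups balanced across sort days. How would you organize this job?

The cell budget sets the scale of this job. At 90% labeling and 50% recovery, a 5,000-cell library requires about 11,000 alveolar macrophages in the digest. A mouse lung typically releases a few hundred thousand, as a rough estimate. Healthy-mouse labeling might not hold in tumor bearers, but even 100,000 macrophages labeled at only 30% would deliver 15,000 sorted cells.

The EYFP gate could also bias the profile if tumors altered Lyz2 expression. However, recombination is permanent, and the reporter is then driven by ROSA26. Resident macrophages turn over slowly relative to three weeks, and recruited cells generally express Lyz2 while maturing into Siglec-F-positive macrophages. A large labeling shift is therefore unlikely. Their strong autofluorescence overlaps EYFP, but the Cre-negative and fluorescence-minus-one controls address that boundary.

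Mammary tumors can flood the lung with neutrophils, which will also carry EYFP. The CD64, Siglec-F and CD11c combination should exclude both these and eosinophils, leaving mainly a cost in sorting time. Even if targets fell to 0.5% of events, running 3,000 events per second at half recovery would collect enough in roughly eleven minutes. Droplets from a 100 µm nozzle are roughly 3 to 4 nL each, so 5,000 cells add only 15 to 20 µL, little dilution for a usual extraction volume of a few hundred microliters. Digestion can induce stress transcripts, but both groups receive the same treatment, and direct lysis stops further changes.

None of these risks appears large enough to justify altering the design, and the yield is very likely to be sufficient. Go ahead as planned, for example over three sort days with two tumor-bearing and two sham mice each, setting gates with the stated controls and collecting each mouse separately into lysis buffer.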